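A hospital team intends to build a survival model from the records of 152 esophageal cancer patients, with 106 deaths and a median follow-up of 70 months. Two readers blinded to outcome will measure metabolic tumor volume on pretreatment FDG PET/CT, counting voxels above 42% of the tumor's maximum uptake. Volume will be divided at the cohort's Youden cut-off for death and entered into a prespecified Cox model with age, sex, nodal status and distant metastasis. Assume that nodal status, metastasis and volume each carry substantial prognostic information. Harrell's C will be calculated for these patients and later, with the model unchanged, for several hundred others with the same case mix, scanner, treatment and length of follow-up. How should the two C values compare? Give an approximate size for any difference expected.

It helps to ask what these methods were built for. A fixed threshold near 42% comes from fairly uniform, well-defined objects against a quiet background. Esophageal tumors can be elongated and heterogeneous, so the measured volume may miss part of the tumor. However, both cohorts share the scanner, rule and case mix, so that should limit both C values about equally.

The Youden index was designed for a settled yes-or-no outcome, whereas death depends on how long patients are watched. Here about 70% have died and follow-up is long for this disease, so vital status is a reasonable proxy. Harrell's C also depends on censoring, but follow-up is matched between the cohorts.

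The main concern is that an honest C assumes patients who played no part in building the model, and your first group supplies the cut-off, the coefficients and the score. That produces optimism, but a large amount, say 0.05 to 0.10, usually needs few events, many candidate predictors or weak real signal. You have 106 deaths for about five coefficients, or roughly 20 each, with no variable selection and three informative predictors. Searching for the cut-off costs perhaps a few extra effective parameters. It can noticeably exaggerate the hazard ratio for volume, but C depends only on how patients are ranked, and much of that ranking comes from nodal status, metastasis and a real volume effect that nearby cut-offs would also capture.

I would expect the second C to be only slightly lower, by roughly 0.02, with about 0.01 to 0.03 a reasonable range for the expected optimism. An initial 0.70 would thus become about 0.68. Sampling noise in the difference is roughly 0.03, so the new value could easily come out equal or a little higher. Bootstrapping the whole procedure, including the cut-off search, would refine that estimate beforehand.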